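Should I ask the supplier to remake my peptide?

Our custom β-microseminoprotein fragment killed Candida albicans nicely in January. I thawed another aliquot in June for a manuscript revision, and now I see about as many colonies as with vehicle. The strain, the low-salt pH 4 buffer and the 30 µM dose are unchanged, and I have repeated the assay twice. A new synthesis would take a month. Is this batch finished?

Premix your 30 µM peptide with 30 µM EDTA and test it against EDTA alone before you reorder. Calcium inhibits these peptides, and traces bound to the stock are the likely reason that frozen material stops working. Repeating the vehicle comparison cannot reveal this, because the inhibitor would come along with each aliquot.

Run vehicle, EDTA, peptide and the premix in replicate, with roughly 10,000 cells each, for four hours at 37°C. Include known active peptide with EDTA, even if you have to borrow some. The number you want is 100 × (1 − premix colonies / EDTA colonies), which gives percent killing with any chelator toxicity accounted for.

If that approaches what fresh peptide achieves, keep the batch and state the EDTA in your methods. Otherwise, try 60 µM EDTA with its own control. Write the batch off only if it fails repeatedly while the positive control kills and EDTA alone does not.

How completely stored peptide recovers is unknown, so your plates will have to settle that. If the revision requires chelator-free conditions, go by the peptide-only tube, which may still mean buying more.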